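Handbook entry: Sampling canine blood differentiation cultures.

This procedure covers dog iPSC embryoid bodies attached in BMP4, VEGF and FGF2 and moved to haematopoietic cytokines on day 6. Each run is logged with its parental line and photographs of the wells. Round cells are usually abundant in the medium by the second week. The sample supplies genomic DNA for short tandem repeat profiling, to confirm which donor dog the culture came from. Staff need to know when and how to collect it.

1. Collect whenever floating cells are plentiful, because more cells give more DNA. A day 7 harvest is needed when isolating CD34+CD45+ progenitors, which can disappear by day 9. Donor identity does not depend on those markers, and the later nucleated cells carry the same profile.
2. Pellet the cells from the medium and wash them in PBS to remove medium components.
3. Extract and quantify the DNA, including a blank to reveal contamination.
4. Compare the profile with the donor's reference, since a mismatch may indicate that lines were swapped.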